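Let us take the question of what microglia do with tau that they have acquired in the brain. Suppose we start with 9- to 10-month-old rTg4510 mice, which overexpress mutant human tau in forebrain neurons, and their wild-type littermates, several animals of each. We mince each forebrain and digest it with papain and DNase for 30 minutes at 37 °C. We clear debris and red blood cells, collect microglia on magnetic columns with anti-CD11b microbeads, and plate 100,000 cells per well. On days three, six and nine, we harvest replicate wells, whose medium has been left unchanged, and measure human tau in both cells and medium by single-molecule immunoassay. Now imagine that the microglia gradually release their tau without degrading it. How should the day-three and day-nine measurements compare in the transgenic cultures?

We might first ask whether neurons slipping through the column could keep making tau. To obscure the trend, they would have to survive in appreciable numbers for days. But neurons lack CD11b, and those from mice this old rarely survive dissociation and culture under microglial conditions, so we can treat new synthesis as negligible. We therefore have a fixed stock of tau moving from cells into medium that is never replaced. Compared with day three, we should find less human tau in the cells on day nine and correspondingly more in the medium, with the total per well roughly unchanged and wild-type cultures at background throughout.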